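Dear Student,

Potassium still pours from E. coli attacked by the antibacterial protein colicin N after you delete an enzyme supplying its sugar receptor. Possibly enough receptor remains for the small dose. Deleting the enzyme that attaches the sugar stops the flow.

Similarly, adding negative charges to the binding groove of the targeting factor TRC40 drops ordinary partners but keeps certain Golgi proteins, possibly by electrostatic attraction. They can wrongly seem to bind elsewhere. The mechanisms differ, but neither supposedly dead mutant is a blank.

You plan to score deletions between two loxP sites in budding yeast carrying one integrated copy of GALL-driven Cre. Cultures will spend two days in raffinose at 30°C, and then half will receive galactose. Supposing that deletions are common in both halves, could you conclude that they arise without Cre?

You too would be trusting something weakened to do nothing, although a remnant can drive a sensitive response. Your uninduced half is the doubtful blank, and because deletions are permanent, occasional Cre molecules could make them look Cre-independent.

So you could not. Despite giving only about 2% of GAL1's induced output, GALL leaks more in raffinose. Truncation probably weakens Gal80 repression by removing one of two adjacent Gal4 sites.

Use single-copy, full-length GAL1, and measure its leak in raffinose with a stable fluorescent reporter against reporter-free cells. Maintain stocks on glucose, and score deletions before induction and at the end, alongside a strain with no Cre gene.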